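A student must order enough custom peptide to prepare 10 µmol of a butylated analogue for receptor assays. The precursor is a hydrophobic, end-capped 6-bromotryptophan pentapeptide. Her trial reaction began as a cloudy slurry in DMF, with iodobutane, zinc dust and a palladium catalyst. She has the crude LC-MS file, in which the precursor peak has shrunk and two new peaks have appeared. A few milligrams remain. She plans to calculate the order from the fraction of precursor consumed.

**1. Can the trial tell her how much to order?**

It cannot yet do so. Precursor is consumed by debromination as well as by coupling. She should integrate the bromide, the product and any peak 78 Da below the bromine-79 precursor separately at 220 nm. More importantly, the slurry signals poor solubility in DMF, which goes with stalled coupling and heavy bromine loss. Even a correctly measured yield would describe conditions she should abandon.

**2. How should she repeat the trial?**

She should change to 3:2 DMF/DMSO and check dissolution at the working concentration. DMSO dissolves such peptides, but DMF-rich mixtures tend to outperform neat DMSO. Warming or extra reagents are no dependable substitute. The ratios have little testing behind them, so a parallel 3:1 trial is worthwhile, even if some solid remains.

She stirs zinc in 2% aqueous HCl for four minutes and washes it quickly with water, ethanol, acetone and dry ether. She dries it under vacuum at 100 °C for an hour, stores it under argon and redries it for 30 minutes before use.

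She degasses the peptide in the anhydrous mixture with argon for 30 minutes. To zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%) under argon, she adds solvent, iodobutane (four equivalents) and then peptide. After a five-minute purge, she seals the vial and stirs vigorously at 40 °C for 24–48 hours. She then cools, centrifuges, analyses the crude mixture and purifies by reversed-phase HPLC.

**3. How does she calculate the order?**

She looks for roughly 80–90% product with under 10% debromination, revisiting solubility and dryness if she falls well short. After checking purity by NMR, she uses the isolated yield: precursor needed = 10 µmol ÷ fractional isolated yield. If she recovers about half, she needs 20 µmol, plus a margin for scale-up losses.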